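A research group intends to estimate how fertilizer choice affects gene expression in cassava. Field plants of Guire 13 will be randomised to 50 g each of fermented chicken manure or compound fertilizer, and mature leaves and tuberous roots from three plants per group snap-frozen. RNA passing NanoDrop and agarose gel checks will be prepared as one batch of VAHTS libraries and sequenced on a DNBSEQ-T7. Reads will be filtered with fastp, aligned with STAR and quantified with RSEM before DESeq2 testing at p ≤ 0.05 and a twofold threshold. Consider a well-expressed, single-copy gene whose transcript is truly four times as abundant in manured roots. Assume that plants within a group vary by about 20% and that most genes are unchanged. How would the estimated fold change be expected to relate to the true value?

Let's follow this transcript from root to count table. Snap-freezing preserves it, and then we lose some during extraction from starchy tissue, more during capture and reverse transcription, and amplify what remains with an efficiency that depends on its sequence. Could those steps distort the answer? They can certainly change how one gene compares with another, but we are comparing the same transcript in the same tissue, using checked RNA and one library batch. Shared efficiencies cancel. Even to pull fourfold down to twofold, we would need a twofold bias that tracks fertilizer, and nothing here suggests one.

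Next we align and count. Reads could be lost through differences between Guire 13 and the reference, or shared with related genes. However, both groups are the same cultivar, and our gene is single-copy and well expressed, so mapping losses should match and counting noise should be small.

Then we normalise. A broad expression shift could move the baseline, but most genes are unchanged, which is what DESeq2's median-of-ratios method needs. That leaves plant variation. With 20% variation and three plants per group, we get a standard error on the ratio of roughly 20% times the square root of two-thirds, or 16%, which is about 0.24 log2 units.

We should therefore expect an estimate close to the true fourfold value, with a log2 fold change near 2 and no substantial systematic distortion. Roughly 95% of such experiments would give about 2.9- to 5.5-fold, and the gene should very probably pass both thresholds.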